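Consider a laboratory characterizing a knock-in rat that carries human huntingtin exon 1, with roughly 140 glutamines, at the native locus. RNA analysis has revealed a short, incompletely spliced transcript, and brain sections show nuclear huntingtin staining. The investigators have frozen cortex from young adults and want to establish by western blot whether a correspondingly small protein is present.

Antibody choice matters most. The polyglutamine antibody 1C2 can overlook scarce exon 1-sized protein on a blot even when it stains sections well. Use mEM48, which reveals soluble and aggregated forms, after verifying that the allele encodes its epitope just beyond the human proline-rich region.

Sonicate cortex in RIPA containing protease inhibitors and separate whole lysate on a 4-20% Tris-glycine gel. Retain the stacking region, which holds aggregates. Transfer to nitrocellulose, as the fragment can be lost with PVDF, and titrate mEM48 from 1:50.

At this repeat length, the fragment migrates around 50 kDa in Tris-glycine gradients but can approach 100 kDa in Tris-acetate. Locate it with repeat-matched exon 1 transgenic lysate on the same gel, and require its absence from wild-type rat. Comigration does not define its end, since alleles encoding much longer proteins yield the same band.

These recommendations derive from mice, and laboratories report mixed results. Verify them in rat by comparing both antibodies and membranes on replicate lanes.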